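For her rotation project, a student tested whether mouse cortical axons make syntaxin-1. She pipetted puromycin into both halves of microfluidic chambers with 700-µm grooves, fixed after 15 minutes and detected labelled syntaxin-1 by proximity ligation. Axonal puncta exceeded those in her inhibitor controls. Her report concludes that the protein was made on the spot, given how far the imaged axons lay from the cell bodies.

Distance does not settle this. Labelling cell bodies alone can produce axonal puncta that far away within 15 minutes, possibly through fast transport. She should give puromycin only to axons and confirm that the cell bodies stay blank. In sister chambers, she should label only cell bodies and count the axonal puncta, since crossover is little studied and may vary by protein. Pulses must match, with less fluid on the labelled side. Axon-only signal above inhibitor background, with unlabelled somata, would support her conclusion, especially if it also exceeds the crossover signal.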